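An epitope tag is meant to reveal where a protein goes without changing what it does. Among small secreted fungal proteins, however, two relatives can substitute for each other, yet an identical tag at an identical position inactivates only one. The inactive version even arrives at the proper destination. Why they differ is unknown.

The general point is that tolerance belongs to a particular combination of molecule, attachment and site. Change any one, and function must be measured again, especially when the molecule is small.

Worked case.

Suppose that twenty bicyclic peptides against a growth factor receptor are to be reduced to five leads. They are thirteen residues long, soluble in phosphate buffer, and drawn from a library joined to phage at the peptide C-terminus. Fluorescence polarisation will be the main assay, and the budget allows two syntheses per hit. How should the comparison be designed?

It seems economical to put the dye where the phage used to be. But that borrows tolerance from a different combination. In the fungal case the protein changes beneath a constant tag, whereas here the attachment changes on a constant peptide. A smooth binding curve, like correct localisation, would give no warning, and an excellent lead could be ranked last.

A terminus that accepts phage can still reject a dye. With C-terminal fluorescein, a bicyclic peptide can appear micromolar although it is nanomolar unlabelled or N-labelled. Neither the mechanism nor the frequency is established.

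Use the two syntheses for one labelled form and the unlabelled peptide. Titrate receptor into about 1 nM conjugate to obtain its own Kd. Then, with 50–80% of it bound, compete with unlabelled peptide and fit the full competitive equilibrium. If values bunch near the receptor concentration, use surface plasmon resonance. Select the five by unlabelled affinity.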